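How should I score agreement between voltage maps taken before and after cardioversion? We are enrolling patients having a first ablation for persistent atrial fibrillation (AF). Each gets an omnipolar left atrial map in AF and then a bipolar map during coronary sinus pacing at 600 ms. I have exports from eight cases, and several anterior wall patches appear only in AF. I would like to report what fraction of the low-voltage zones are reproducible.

Add a map paced at 250 ms before scoring anything. Your comparison changes both rhythm and rate, and some tissue that looks healthy at slow rates loses voltage as the rate approaches that of AF. Expect roughly nine in ten zones missing at 600 ms to return with fast pacing.

1. Between cardioversion and ablation, collect complete bipolar maps at 600 ms and then 250 ms, since rapid pacing may restart AF. Use the same catheter, settings and pacing site.
2. Keep only beats with 1:1 atrial capture, and pause if blood pressure drops. If 250 ms cannot be sustained, record the fastest tolerated interval and analyse that patient separately.
3. Sample all three maps at similar density, and pair points within 3 mm along the surface.
4. On every map, define low voltage as below 0.5 mV and very low voltage as below 0.2 mV.
5. Label an AF zone fixed if it is low at 600 ms, functional if normal there but low at 250 ms, and unconfirmed if normal at both. The missing patches in your first eight cases are indeterminate.
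6. Report each class, and calculate the reproduced fraction as (fixed + functional) / all AF zones assessed at both rates.

The evidence is still limited, so check that your paired AF voltages agree better with 250 ms than with 600 ms. Vary the overlap needed to match zones, and pace from a second site to test direction dependence. Activation maps add support if conduction slows more at functional sites than in normal tissue.

These expectations may not hold for paroxysmal AF, previously ablated atria or bipolar AF maps, where wavefront collision lowers voltage further. Reproducing a zone neither proves fibrosis nor justifies ablating it.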